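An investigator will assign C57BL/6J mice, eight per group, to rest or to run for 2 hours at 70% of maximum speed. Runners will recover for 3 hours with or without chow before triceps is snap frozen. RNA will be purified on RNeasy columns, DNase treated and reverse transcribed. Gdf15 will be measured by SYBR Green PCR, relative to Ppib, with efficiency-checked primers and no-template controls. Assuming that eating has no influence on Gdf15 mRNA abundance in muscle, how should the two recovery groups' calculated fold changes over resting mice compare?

Let's write down what we calculate: Gdf15 relative to Ppib in each recovery group, divided by the same resting value. If eating leaves Gdf15 alone, the groups can differ systematically only through Ppib or the measurement.

Reference normalisation assumes a stable transcript, which is easiest to secure in uniform cultured cells. Does exercised, fed or unfed muscle qualify? Ppib encodes a constitutive endoplasmic reticulum protein, and we are allowing only three hours of different feeding. A spurious twofold gap would need a full cycle's shift in Ppib, whereas a small fraction of a cycle is more plausible. Any effect of the run itself is shared by both groups and cancels between them. We can check the raw Ppib values at equal RNA input.

Column extraction and SYBR detection also work best with easily lysed material and plentiful target. Muscle is fibrous, and its resting Gdf15 is low. However, incomplete recovery should affect both transcripts similarly, and DNase treatment and no-template controls address the main backgrounds. A noisy resting value would move both fold changes by the same factor, so it cannot separate them.

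We should therefore expect the two recovery groups to show about the same fold change over rest, within sampling error. Both may still be above one if the exercise induction persists at three hours, but whatever remains should be similar with and without chow.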